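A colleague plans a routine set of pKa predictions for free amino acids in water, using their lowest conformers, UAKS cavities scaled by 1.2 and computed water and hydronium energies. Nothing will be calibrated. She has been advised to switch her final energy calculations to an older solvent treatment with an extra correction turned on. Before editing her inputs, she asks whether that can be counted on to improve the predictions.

Yes, on average: the gain is established for exactly these conditions. Left with IEF-PCM, her values will typically overshoot by about two units. D-PCM eliminates most of that shift, provided escaped charge is explicitly compensated, although individual errors near two units remain, and larger ones for side chains. She should pick M06-2X/`6-311++G**`, because ωB97X-D reverses the benefit. Her IEF-PCM geometries can stay. For every species, including water and hydronium, she should run Gaussian 09 single points with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, supplying the essential `ICOMP=4` alongside `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`.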